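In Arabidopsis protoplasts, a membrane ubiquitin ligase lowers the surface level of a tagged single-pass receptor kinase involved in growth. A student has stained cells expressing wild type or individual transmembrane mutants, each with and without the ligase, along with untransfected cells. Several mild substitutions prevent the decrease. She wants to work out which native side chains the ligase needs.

Start from the signal. Let M be geometric mean staining without ligase, P staining with ligase and B receptor-negative background. The available logarithmic signal is log M − log B, of which log P − log B survives. Susceptibility is therefore 1 − (log P − log B)/(log M − log B).

Every mutation both removes a side chain and installs another. Low susceptibility can thus reflect something missing or something obstructive. One measurement cannot separate the two, however mild or reproducible the change.

The explanations diverge when all the side chains are exchanged together. A required sequence would be destroyed, whereas a merely permissive helix could be replaced by a featureless one.

It follows that she should build an equally long, all-valine hydrophobic segment, leaving anchors, flanks and cytoplasmic lysines intact. Provided it reaches the surface normally, she can compare it with wild type and a resistant tail truncation. Continued removal makes the replaced side chains dispensable, with native valines still untested. Resistance supports a requirement, particularly if another ligase remains effective.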